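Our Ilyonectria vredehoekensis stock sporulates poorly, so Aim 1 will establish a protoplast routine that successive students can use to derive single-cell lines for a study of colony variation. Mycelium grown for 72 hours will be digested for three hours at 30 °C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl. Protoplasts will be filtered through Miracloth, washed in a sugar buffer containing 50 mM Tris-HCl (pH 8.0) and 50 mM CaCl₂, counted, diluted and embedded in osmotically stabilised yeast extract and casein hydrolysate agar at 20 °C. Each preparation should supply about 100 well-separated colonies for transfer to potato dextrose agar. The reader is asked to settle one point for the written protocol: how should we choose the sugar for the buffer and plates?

We should start with what the sugar has to do. It must keep wall-less cells intact through washing and early regeneration, well enough to give about 100 colonies. Sorbitol and sucrose both do that routinely for related fungi, so we need a reason before spending time comparing them.

Could an unfamiliar species regenerate poorly on the usual choice? It could, but our demand is small. If we assume just 1% regeneration, we need 10,000 protoplasts, whereas a workable digest typically releases hundreds of thousands or more. Even a severalfold advantage for another sugar would mostly change our dilution. Nor does the fungus have to grow well on the sugar itself, since yeast extract and casein hydrolysate supply nutrients.

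Could the sugar distort the colony variation we want to study? Osmotic medium can alter appearance, but our lines all move to potato dextrose agar. Regeneration might also favour some cells over others, although we have no reason to expect that to depend on the sugar, and a screen for the highest count would not tell us. Keeping the recipe constant between students serves that study better.

That leaves osmotic strength and handling. The 0.7 M NaCl digest is roughly 1.3 osmolar, and 1 M sorbitol with our Tris and calcium chloride comes close, so washing should cause little shock. Sorbitol is also less dense than sucrose at that concentration, which makes the protoplasts easier to pellet. Miracloth can pass small hyphal fragments, which could found colonies from several cells, but that risk is the same with either sugar.

We can therefore choose by convention and write 1 M sorbitol into both the buffer and the plates, without a sugar comparison. I am fairly confident that this will supply enough colonies. Because the lines must come from single cells, we should also plate an aliquot diluted in water, which bursts protoplasts and shows whether walled survivors contribute appreciably.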